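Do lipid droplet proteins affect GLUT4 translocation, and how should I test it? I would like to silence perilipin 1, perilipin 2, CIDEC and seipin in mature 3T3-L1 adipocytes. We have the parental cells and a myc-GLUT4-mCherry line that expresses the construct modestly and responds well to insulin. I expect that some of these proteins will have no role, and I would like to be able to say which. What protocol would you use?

Most people would read surface myc over mCherry and attribute any flat result to leftover protein or redundancy among perilipins. That risks discarding a real regulator. At least one 3T3-L1 reporter line largely fails to register knockdown effects seen in parental cells, at both low and maximal insulin. It only about doubles total GLUT4, fractionates like the native protein and is just as sensitive to acute Akt inhibition, so good general behaviour is no assurance. The cause remains unsettled.

I would work on endogenous GLUT4:

1. Transfect parental adipocytes with your siRNAs and a non-targeting control, and confirm depletion.
2. Serum-starve for 2 h in bicarbonate-buffered medium.
3. Add 0, 0.5 or 100 nM insulin for 20 min.
4. Stain the live cells with LM048 at 10 µg/ml for 2 h at 4°C.
5. Wash, fix in 4% paraformaldehyde and add a fluorescent anti-human secondary.
6. Measure total GLUT4 in matched wells. If surface and total fall in proportion, loss of protein can explain the result. A lower surface/total ratio points towards trafficking.

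This picks up most known regulators, though it misses some, including Akt1/2, so report a negative as no effect detected.

If you want to use the myc line later, test it first:

1. Put both lines on one plate with non-targeting, Rab10 or Trarg1 siRNA, with and without 100 nM insulin. Do this three times.
2. Co-stain surface transferrin receptor. If its responses differ between lines, fix the transfection before interpreting GLUT4.
3. Compare endogenous surface/total in parental cells with myc/mCherry in reporter cells.
4. If the endogenous ratio drops and the reporter's drops equally, use the reporter provisionally and confirm important negatives in parental cells. Otherwise, distrust its negatives.

You have only four targets and you care about the negatives, so do all four in parental cells.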